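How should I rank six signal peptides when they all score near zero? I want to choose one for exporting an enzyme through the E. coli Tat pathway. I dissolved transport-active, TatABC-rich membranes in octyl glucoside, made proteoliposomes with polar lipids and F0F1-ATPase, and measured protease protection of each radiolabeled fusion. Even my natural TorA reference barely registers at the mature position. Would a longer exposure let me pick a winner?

Flat results like these arise when reconstitution leaves behind MPIase, a glycolipid that Tat needs, however active the original membranes were. A longer exposure would mostly rank background.

Make phospholipid liposomes carrying 25% each of purified E. coli MPIase and dioleoylglycerol. Combine one part with four parts proteoliposomes, by phospholipid, for about 5% each. Freeze, thaw and sonicate three times, then extrude at 0.4 µm.

Once your reference exceeds a dioleoylglycerol-only control, rank the fusions by loading-corrected protected/input signal. Include full-length precursor, since transported protein may keep its signal peptide.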